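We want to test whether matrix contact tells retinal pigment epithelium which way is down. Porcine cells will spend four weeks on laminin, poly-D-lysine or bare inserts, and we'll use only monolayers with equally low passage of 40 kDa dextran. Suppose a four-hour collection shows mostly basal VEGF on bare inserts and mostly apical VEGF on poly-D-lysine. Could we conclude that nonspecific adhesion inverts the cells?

Most reviewers would ask about unequal leakiness, but your dextran criterion covers that. The harder problem is that you are changing both what the cells touch and what their secretions must traverse. When one manipulation alters sender and passage together, a shortfall at the destination can't be assigned to either.

Poly-D-lysine may detain VEGF on its way down, though this is unproven. What is known is that short collections on it can show an apical excess from correctly oriented cells. You could therefore report an inversion that doesn't exist.

Your claim needs evidence from the cell membrane itself, with VEGF in a supporting role. Stain bestrophin-1 and nuclei in 10 µm frozen cross-sections from each surface. Measure fluorescence per signal area on both sides, divide basolateral by apical, and compare surfaces across donors. An index consistently below one would support inversion. If it stays above one, report correct polarity, whichever chamber holds more VEGF.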